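In BY4741 budding yeast expressing the aggregating mitochondrial matrix protein mitoFluc, deleting the fission gene DNM1 leaves aggregates mainly in net-like mitochondria, and fewer buds inherit them. Deleting the fusion gene FZO1 as well keeps mitochondria tubular, and more buds inherit aggregates than in wild type. Fission and fusion stop in both mutants. Testing only dnm1Δ would therefore wrongly suggest that mothers can always retain aggregates well without this remodeling.

The nets may gather aggregates and hide a defect caused by losing fission. Alternatively, deleting the fusion gene may itself impair retention.

Start by imaging your reporter and a mitochondrial marker in wild type and dnm1Δ. Note where aggregates sit, and count buds receiving them. If mitochondria stay tubular, nets cannot confound the single mutant, so use it. If nets form, especially with normal or better retention, draw no conclusion about fission yet and extend the comparison:

1. Add dnm1Δ fzo1Δ. It avoids the nets, and aggregates still merge, but more slowly than in wild type. A workable construction order is to delete DNM1 first and integrate the reporter last.
2. To probe the remaining clustering, add dnm1Δ mgm1Δ, which cannot fuse inner membranes. Clustering nearly stops, and inheritance is the highest of these strains. A discontinuous matrix is the likely reason, although Mgm1 also shapes inner membrane folds.
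3. To watch clustering, use an inducible reporter with 1 µM β-estradiol. Aggregates appear in about 90 minutes, and 120 to 210 minutes after induction is a workable window for tracking them. Constitutive expression typically leaves only one or two aggregates in wild type, but still reveals the inheritance defect.
4. Score the fraction of all buds receiving any aggregate. Inheritance rises with aggregate number, so then compare cells with matched counts to see whether number explains any difference.

The dnm1Δ effect occurs with either induced or constitutive expression. Wild type and both double mutants are tubular, and induced aggregates form throughout their mitochondria. Whether the effect extends to other matrix cargo, yeast backgrounds, fission mutants such as fis1Δ, or animal cells lacking the Dnm1 counterpart Drp1 isn't established, so run the imaging check there first.

The single deletion remains right for asking whether fission requires Dnm1, or how dnm1Δ itself passes on aggregates. Mapping fission sites in wild type needs no mutant.

When nets form, report dnm1Δ alongside the double mutants, because it alone lacks just a fission gene. Describe the double mutants' results as the effect of losing fission and fusion together.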